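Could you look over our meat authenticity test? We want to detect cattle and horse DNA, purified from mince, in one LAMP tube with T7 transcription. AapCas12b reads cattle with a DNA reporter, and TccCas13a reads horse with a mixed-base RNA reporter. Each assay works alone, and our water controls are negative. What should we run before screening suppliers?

Once activated, AapCas12b can cut mixed-base RNA reporters too, though it spares poly(U). Pure beef could thus read as containing horse, which water controls cannot reveal. Labs differ on whether this happens, so first run abundant cattle target alone in the complete mix. If the horse channel matches the blank, keep your enzymes. If it lights, detect horse with HheCas13a and poly(U), after screening primers and guides to verify a usable one-pot signal. Reserve TccCas13a for an internal control, and confirm that cattle alone now leaves the horse channel dark.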